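A neuroanatomist seeing bright neurons and dim astrocytes after staining for GFP would naturally assume that the reporter is mainly neuronal. From today's reading, I gather that heating the fixed sections can bring the astrocytes into view. Fixation probably hides the antibody's sites, and the thinner cells drop below detection.

I also read about ADAM10, a surface protease that one antibody barely stains on dying T cells, even as its activity rises. A newly exposed lipid probably draws the site against the membrane. Both apparent absences may be failures of access.

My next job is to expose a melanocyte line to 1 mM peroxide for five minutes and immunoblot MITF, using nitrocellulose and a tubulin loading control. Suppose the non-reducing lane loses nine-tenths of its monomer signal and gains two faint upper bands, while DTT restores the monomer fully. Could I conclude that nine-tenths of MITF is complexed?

I would be inferring departure from failed binding, which an obstructed site produces just as well. My monomer could be like those astrocytes, with some oxidative modification in place of fixation. The faint upper bands, like ADAM10's rising activity, would fit badly with the obvious story. Nine-tenths could be a gross overestimate. And whereas heated cells stay where they were, reduced complexes collapse into the monomer band, so recovery can't tell me where the protein came from.

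Most MITF can remain at monomer size, invisible until reduced, though masking is only the probable explanation. I need a diagonal gel. After blocking thiols and separating without reductant, I'll cut out the lane, heat it in 500 mM DTT at 65 °C for 15 minutes, run it into a second gel and blot. The off-diagonal share of all unsaturated signal at monomer height will approximate the complexed fraction. Until then, I can report only a reversible loss of monomer immunoreactivity and the appearance of larger species.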